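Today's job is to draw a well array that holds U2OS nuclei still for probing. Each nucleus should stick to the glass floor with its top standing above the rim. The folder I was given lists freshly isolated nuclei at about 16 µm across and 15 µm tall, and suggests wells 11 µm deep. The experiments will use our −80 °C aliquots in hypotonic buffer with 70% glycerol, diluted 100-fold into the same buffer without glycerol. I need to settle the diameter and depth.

I can't assume that dilution brings stored nuclei back to their fresh size. Multiplying width by 0.74 and height by 0.67 gives roughly 12 µm across and 10 µm tall, so their tops could sit below that rim. These factors are only lightly supported, so I'll split a preparation and measure width and height separately on at least 20 fresh and 20 thawed nuclei, on glass in the final buffer at our working delay. I'll set the depth from the thawed heights and add clearance to the thawed widths.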